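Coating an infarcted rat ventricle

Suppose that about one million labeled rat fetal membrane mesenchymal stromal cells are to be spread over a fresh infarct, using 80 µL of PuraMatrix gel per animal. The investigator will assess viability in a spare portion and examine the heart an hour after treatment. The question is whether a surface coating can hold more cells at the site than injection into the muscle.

The most important choice is to leave the peptide acidic. Although the mixture sits at pH 4–5, these cells survive in it for an hour as well as in saline. Neutralizing it with NaOH before they go in increases death within ten minutes. Neutral gel can be made tolerable by a preparation involving sonication and centrifugation, but that version almost disappears from a beating heart within an hour, however well it grips a plate.

Sonicate acidic 2.5% stock to thin it, and combine 26 µL with 14 µL of 57% (w/v) sucrose. Separately, suspend the cells in 40 µL of Hanks' balanced salt solution. Wait until the heart is exposed before gently pipetting the two together, because salt starts gelation. The result contains 0.8% peptide and 10% sucrose. Stay within 0.8–1.0% peptide, since weaker gels run and 1.2% or more quickly reduces viability.

Expect nearly all the cells to be present at one hour, compared with about a third after injection. Use the acidic mixture for the coating, spreading it dropwise over the infarct without delay.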